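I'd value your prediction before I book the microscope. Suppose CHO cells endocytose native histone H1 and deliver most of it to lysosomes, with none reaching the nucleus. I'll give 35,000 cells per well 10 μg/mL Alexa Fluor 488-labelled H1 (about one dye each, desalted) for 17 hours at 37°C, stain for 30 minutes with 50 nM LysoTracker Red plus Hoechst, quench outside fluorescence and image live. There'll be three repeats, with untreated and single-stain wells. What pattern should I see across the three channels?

Alexa 488 stays fluorescent in acidic compartments, and LysoTracker accumulates in them, so once the outside signal is quenched, internalised H1 in lysosomes should show in both channels. Could the dye itself be inducing the vesicles? CHO cells endocytose constantly, and one small, hydrophilic, anionic dye barely changes a protein with around fifty net positive charges. You have only about 0.5 μM of it, with free dye removed, so I see no realistic way for it to drive the pattern.

You should see green cytoplasmic puncta, often clustered around the nucleus, mostly coinciding with red puncta and looking yellow in the merge. A few will be green only, representing earlier endosomes, and some lysosomes will be red only. After 17 hours, part of the lysosomal green may be labelled fragments of digested H1.

Hoechst will show blue nuclei with no green inside, and there should be no green surface rim. Untreated wells should show only faint autofluorescence, and each single stain should appear in its own channel.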